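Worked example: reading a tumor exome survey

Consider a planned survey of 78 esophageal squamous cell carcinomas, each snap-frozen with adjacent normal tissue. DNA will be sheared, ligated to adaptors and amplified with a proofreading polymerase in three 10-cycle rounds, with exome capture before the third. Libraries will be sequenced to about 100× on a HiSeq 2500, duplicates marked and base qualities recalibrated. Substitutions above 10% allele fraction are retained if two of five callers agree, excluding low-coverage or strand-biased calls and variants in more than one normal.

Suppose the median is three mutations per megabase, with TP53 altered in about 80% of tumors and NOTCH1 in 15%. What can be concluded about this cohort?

I first wonder whether thirty PCR cycles, or guanine oxidation during shearing, could inflate the mutation count. Three mutations per megabase means roughly a hundred coding changes per tumor, so I would need dozens of false calls per sample to alter the picture. Proofreading errors and oxidative lesions mostly affect individual molecules, while a 10% threshold at 100× demands roughly ten supporting reads after duplicate marking. With frozen tissue and reasonably complex libraries, few artifacts should survive.

I also consider the adjacent tissue, because normal esophagus can harbor NOTCH1 and TP53 mutant clones, which might cause true tumor mutations to be filtered out. Those clones are usually small, diluted in bulk tissue and independent of the tumor. They would have to share its exact variant, or carry the same hotspot detectably in several patients, so I expect few losses.

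I conclude that this cohort has a moderate mutation burden typical of esophageal squamous cell carcinoma, with TP53 as the dominant driver, in about 62 tumors, and NOTCH1 recurrently altered in about 12. These figures describe substitutions above 10% allele fraction, so they omit small subclones, indels and copy-number changes, and probably somewhat understate total gene disruption.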